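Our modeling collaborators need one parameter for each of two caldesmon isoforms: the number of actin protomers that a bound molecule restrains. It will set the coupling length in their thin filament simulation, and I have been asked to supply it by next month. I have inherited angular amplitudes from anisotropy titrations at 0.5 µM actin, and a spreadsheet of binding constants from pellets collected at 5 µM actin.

Datasets like this come about because pellets are easiest to quantify with plenty of actin, while spectroscopy works with little. The spreadsheet therefore describes a tenfold more concentrated sample. Its Kd and Bmax are apparent values, and even a depletion-corrected equation cannot tell me whether they still apply.

That matters because I will obtain the coupling length n from θ(v) = θsat − (θsat − θ0)(1 − v)^n, where v is molecules bound per protomer and θ0 and θsat are the bare and saturated amplitudes. Inflating v twofold roughly halves n. If that happened to just one isoform, the simulation would build in a false difference.

My first job is to pellet each isoform with 0.5 µM actin, scaling the volume up tenfold. I will reproduce the optical samples' dye, phalloidin, buffer and temperature at every titration point, then fit n against those measured occupancies and send it as an approximate value.

Little is known about how often extrapolation fails. Plotting the spreadsheet's predictions over my measurements will settle it for each isoform.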